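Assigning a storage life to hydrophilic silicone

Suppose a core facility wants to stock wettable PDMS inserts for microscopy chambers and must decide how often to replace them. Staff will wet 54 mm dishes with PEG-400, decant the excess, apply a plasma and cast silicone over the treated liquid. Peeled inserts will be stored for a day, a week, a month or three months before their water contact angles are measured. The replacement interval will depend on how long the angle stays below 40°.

The customary approach is to decant, coat and start the storage clock, but this can produce inserts that were never hydrophilic. Where briefly drained PEG-400 lies deeper than about 50 μm, the plasma skin is incomplete and the silicone starts out near 115°. Such inserts say nothing about storage life, and their high angles are easily mistaken for overnight ageing.

A meaningful series depends above all on draining the PEG under vacuum for an hour.

1. Record the mass of each dish after activating it with Ar/O2 plasma.
2. Dispense 2.5 g of PEG-400, and let it run off under vacuum for 60 minutes with the dish face down at roughly 35°.
3. Find the retained mass, and divide by floor area and density (1.123 g/cm³) to obtain the depth. Extend the draining wherever this exceeds 30 μm, or 3.4 mg/cm².
4. Give the liquid 10 minutes of argon plasma at 50 W.
5. Add about 200 nm of ethylene plasma polymer (30 W, 16 sccm), spending 1 minute at 0.2 mbar and 9 minutes at 0.1 mbar.
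6. Close with a 15-minute repeat of the argon step, and accept only continuous, matte skins.
7. Cast, cure, peel and rinse. Measure fresh inserts from each batch, expecting about 20° or less, before storing the rest.
8. Measure separate inserts at each storage age.

The reason this draining succeeds has yet to be pinned down. The skin's wrinkles might gain support from the floor beneath shallow liquid, or the long evacuation might rid the PEG of gas or water. The procedure is effective in both cases, but meeting the depth limit without vacuum is not a proven substitute.

Well-made faces wet strongly for a week or more and deteriorate over months. Use one week as the provisional storage life, then extend it to the longest tested age through which properly prepared inserts remain below 40°.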